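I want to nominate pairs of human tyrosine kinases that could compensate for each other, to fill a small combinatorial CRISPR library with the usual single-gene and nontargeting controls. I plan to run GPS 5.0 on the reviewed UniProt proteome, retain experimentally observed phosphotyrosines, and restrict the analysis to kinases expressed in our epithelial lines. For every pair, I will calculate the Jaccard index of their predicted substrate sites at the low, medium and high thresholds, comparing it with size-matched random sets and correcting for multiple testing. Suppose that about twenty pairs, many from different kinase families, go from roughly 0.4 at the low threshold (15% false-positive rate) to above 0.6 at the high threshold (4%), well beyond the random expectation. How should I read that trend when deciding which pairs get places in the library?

Two independent predictors passing 15% of sites would have a Jaccard index near 0.08, falling to about 0.02 when they pass 4%. A rise from 0.4 to above 0.6 therefore isn't a simple consequence of shrinking the sets, and my size-matched comparison covers that anyway. These models really do agree most about their top sites. The expression filter and the restriction to observed phosphotyrosines also remove absent kinases and purely hypothetical sites as explanations.

It's tempting to conclude that stringency strips away noise and exposes a shared core of substrates. But GPS scores a peptide by its resemblance to known sites for each kinase. If two kinases were trained on some of the same sites, those sites and their close relatives should score very highly for both and survive as the threshold rises. Heavily studied substrates get tested against many kinases, so this could easily cross family boundaries. Keeping only observed phosphotyrosines probably enriches for those very sites, and my random sets share no training history, so beating them doesn't address it.

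Would similar specificity alone give this trend? For two well correlated but imperfect scores, I'd generally expect overlap to fall further into the tail. A rise suggests a distinct group of sites that both models rank at the top, which fits shared training examples. Some shared annotations will reflect real common substrates, but then I'm recovering existing knowledge, and the three thresholds aren't independent support. Even a true common substrate doesn't mean one kinase can cover for the other in our cells.

I'm fairly sure the trend shouldn't earn a pair a place, though I can't yet say how much of it comes from training overlap. I'll remove each pair's known training sites and closely similar peptides, then recompute the high-threshold overlap and its random expectation. Pairs that still stand out get priority, ranked on that remaining overlap, and pairs that collapse get no credit from GPS. The double knockouts can then test compensation.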